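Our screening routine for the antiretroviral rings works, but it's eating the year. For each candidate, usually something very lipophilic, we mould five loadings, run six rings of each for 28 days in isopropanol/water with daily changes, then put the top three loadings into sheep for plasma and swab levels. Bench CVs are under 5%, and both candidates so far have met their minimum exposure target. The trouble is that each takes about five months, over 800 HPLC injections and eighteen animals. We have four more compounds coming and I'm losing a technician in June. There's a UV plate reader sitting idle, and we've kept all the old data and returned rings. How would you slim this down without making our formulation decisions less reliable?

I'd move to three loadings, three rings each, and two loadings in sheep, after checking that design against your old data. The main question is whether your top three loadings deliver different doses. A very lipophilic drug may saturate the small volume of vaginal fluid, so above a certain loading, delivery stops rising. Isopropanol/water still separates those rings, and can swell them and greatly overstate release, however tight the CVs.

Before June, have your technician extract the returned rings alongside unused controls. Compare drug lost in sheep with bench release, plasma and swab levels, bearing in mind that small losses can vanish into assay error. If they rise in proportion, keep using the bench test to select loadings. If the rings lost similar milligrams and kept most of their drug, you have probably hit that ceiling. In that case, keep isopropanol/water for quality control and see whether an aqueous surfactant medium tracks the sheep better. To predict delivery from isopropanol/water curves, slow each until it matches the drug lost in sheep, using a separate factor for each loading.

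Then reanalyse both candidates using only the low, middle and high loadings, three rings, and days 1, 2, 3, 7, 10, 14, 21 and 28. If you would have chosen the same formulations, you can go from 840 samples to 72. Keep weekday medium changes, use enough volume to maintain sink conditions over weekends, and schedule each sample to cover 24 hours. If day 14 already gives the answer, select then and let the chosen rings finish while the sheep work starts.

Use the plate reader for compounds that absorb well enough. You'll need UV-transparent plates, matched standards and placebo ring blanks, and should keep plates covered until reading because isopropanol evaporates quickly. Compare about twenty samples per compound with HPLC, aiming for agreement within 5%, and retain HPLC for content and degradation.

For each new compound, also run the three loadings for a few days in simulated vaginal fluid. Overlapping curves warn of a ceiling, but confirm it with worn rings at two loadings, since a bottle can saturate when the animal doesn't.

In sheep, test two widely spaced loadings and keep six animals per group, since that is where your variability will be. If both deliver the same dose, choose the lower, provided it lasts 28 days. If the lowest loading comfortably met target both times, start with one group and add another only if it falls short, though at the ceiling extra loading won't close the gap. Return to the fuller design for any compound with very different solubility or marginal exposure.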